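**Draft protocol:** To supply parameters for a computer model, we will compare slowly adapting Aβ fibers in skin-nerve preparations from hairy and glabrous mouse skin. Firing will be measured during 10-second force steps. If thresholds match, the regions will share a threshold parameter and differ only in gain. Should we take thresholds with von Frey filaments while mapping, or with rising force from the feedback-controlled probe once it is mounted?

**Comments:** The draft treats matching readings as matching values. That is unsafe when an instrument has only a few possible outputs, because unequal inputs get collapsed onto the same one.

Filaments round each threshold upward to the next available force, often about double the last. Both regions could share a median despite a substantial difference, and the model would then assign to gain what belongs to threshold. Equal filament medians with lower firing in one region would not justify a shared parameter. Choose the probe, which probably discriminates better, though that rests on indirect evidence.

1. Center it on the most sensitive spot.
2. Pilot a continuous ramp of 0 to 100 mN over 10 seconds, slowing it if these sensitive fibers fire almost at once.
3. Fix the rate and tip for both regions.
4. Record the measured force at the first evoked spike, and deliver the steps separately.
5. Share the parameter only if the confidence interval excludes a threshold difference large enough to affect the model.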